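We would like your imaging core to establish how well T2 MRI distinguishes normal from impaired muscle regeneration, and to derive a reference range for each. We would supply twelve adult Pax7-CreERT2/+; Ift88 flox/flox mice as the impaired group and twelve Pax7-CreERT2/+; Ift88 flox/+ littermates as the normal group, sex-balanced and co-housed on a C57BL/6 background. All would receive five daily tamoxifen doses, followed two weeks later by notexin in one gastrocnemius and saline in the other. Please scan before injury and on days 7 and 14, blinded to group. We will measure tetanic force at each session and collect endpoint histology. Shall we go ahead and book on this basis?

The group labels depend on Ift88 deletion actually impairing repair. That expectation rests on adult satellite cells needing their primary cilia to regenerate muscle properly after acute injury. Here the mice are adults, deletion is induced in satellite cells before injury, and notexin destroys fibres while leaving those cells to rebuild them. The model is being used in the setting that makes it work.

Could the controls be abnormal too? They are Cre-positive and receive tamoxifen, so their satellite cells lose one copy of the same gene whose absence is expected to impair repair. That might be tolerable if you only wanted to show that the knockout has some effect. Here, however, their values will become the definition of normal, and any partial defect would be written into the range and could narrow the gap that T2 is asked to detect.

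Nothing in the plan establishes whether such a defect exists, and it takes measurement to know. The empirical position, on slender evidence, is that losing a single Ift88 allele in these cells can reduce both ciliation and regeneration. Counting ciliated PAX7-positive cells on isolated fibres from a few flox/+ and +/+ mice could reveal it in your colony, but a small negative result would not prove the two equivalent.

Please revise the groups before booking. Keep the twelve flox/flox mice, and replace the heterozygotes with twelve Pax7-CreERT2/+; Ift88 +/+ littermates on the same five tamoxifen doses. That preserves the matching for driver and drug while leaving both Ift88 copies intact.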